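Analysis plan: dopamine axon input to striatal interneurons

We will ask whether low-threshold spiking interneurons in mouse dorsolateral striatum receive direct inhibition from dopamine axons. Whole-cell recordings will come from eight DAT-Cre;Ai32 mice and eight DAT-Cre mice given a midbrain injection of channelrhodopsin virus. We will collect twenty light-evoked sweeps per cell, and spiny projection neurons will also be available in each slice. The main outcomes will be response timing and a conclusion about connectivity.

Primary comparison. Interneurons will be compared with spiny projection neurons, which receive a known monosynaptic input, within each expression route. Latencies will not be pooled across routes. Inhibitory currents from dopamine axons have a later onset in Ai32 mice than in injected mice, so an uneven mix of animals could create or conceal a difference between cell types. Reduced opsin expression is the probable cause, with effects on terminal excitability or release not excluded. The plan applies in either case.

Recording. All cells will receive wide-field 473 nm flashes of 1 ms at 5 mW/mm², spaced 30 seconds apart, at 32–34°C. We will block fast glutamate transmission with 10 μM NBQX and 10 μM R-CPP, and GABA-B modulation with 5 μM CGP55845. These are practical choices that have not been shown to outperform others. Standardising them does not eliminate the route difference.

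Measurement. Latency will run from flash onset to current onset in individual sweeps, using one detection rule throughout. Each cell will contribute a mean latency, a standard deviation representing jitter, and a failure fraction.

Statistics. For each route, we will estimate the interneuron minus reference difference in latency with a confidence interval, accounting for cells sharing a mouse. Jitter will be analysed as its own outcome. It is low with both routes in dorsal striatum, but this cannot license pooling latencies, since adding a constant changes a mean and preserves a standard deviation. Amplitude, kinetics and rundown are similar across routes for these currents and may be pooled within cell type.

Interpretation. Reference-like latency with low jitter will count as support for direct transmission, short of proof. Late responses with excess jitter and failures will raise suspicion of marginal or polysynaptic activation and prompt a light power series. A consistent Ai32 response will be judged against the Ai32 reference, and delay alone will not be scored as an extra synapse.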